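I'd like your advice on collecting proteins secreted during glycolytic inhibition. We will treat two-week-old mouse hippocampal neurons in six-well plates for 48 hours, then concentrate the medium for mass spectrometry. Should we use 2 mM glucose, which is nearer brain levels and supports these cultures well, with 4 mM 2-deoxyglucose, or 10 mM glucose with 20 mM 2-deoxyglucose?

The case for your first option rests on how one ingredient behaves without its partner. When an effect needs two influences together, testing one in isolation makes it look unimportant. In male rats, activating spinal astrocytes produces touch hypersensitivity after awake dosing but can fail to after anesthetized dosing, probably because touch and movement must coincide with it.

Low glucose likewise looks harmless until 2-deoxyglucose accompanies it. You would underestimate death, and proteins spilling from ruptured neurons would pass for secretion.

Take the second option. Although both are 1:2, they aren't equally toxic. On limited evidence, two-day survival worsens as the pair is scaled down, whereas 10/20 mM can match controls. Neurons may need a minimum glucose flux, though that is untested.

Before collecting, compare 10/20 mM with 10 mM glucose plus 20 mM mannitol, scoring death with propidium iodide and Hoechst through 72 hours. Use your collection volume, since a small supply runs out sooner. Confirm inhibition in that mixture by looking for a lower NADH/NAD+ ratio at about two hours.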